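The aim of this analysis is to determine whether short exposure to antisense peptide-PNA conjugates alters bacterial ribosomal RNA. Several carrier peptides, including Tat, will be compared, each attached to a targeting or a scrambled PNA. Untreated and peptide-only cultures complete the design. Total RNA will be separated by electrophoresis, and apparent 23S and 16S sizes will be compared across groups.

Samples will undergo mild lysozyme lysis and column purification. Following Tat-PNA exposure, hot formamide can substantially change both apparent sizes despite cleanup, an artifact that lysozyme avoids on the same columns. Because free Tat and other conjugates can appear normal, validation will cover every intact conjugate.

Equal RNA amounts from each will be run against untreated RNA. Any mismatch will trigger extraction of a split culture, varying only lysis. Shifts that also affect scrambled controls and depend on lysis will not count as antisense damage. Generality beyond dilute Salmonella cultures remains uncertain.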